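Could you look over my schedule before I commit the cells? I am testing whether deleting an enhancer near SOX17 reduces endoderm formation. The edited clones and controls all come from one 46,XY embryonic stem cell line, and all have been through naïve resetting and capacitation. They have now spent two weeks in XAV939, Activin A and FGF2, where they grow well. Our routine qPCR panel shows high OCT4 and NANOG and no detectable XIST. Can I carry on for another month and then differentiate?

Yes, you can carry on. A month in that medium, XAF, is a concern for female cells that have regained an inactive X through resetting and capacitation. They tend to lose XIST and the associated H3K27me3 domain in XAF, so they are better expanded in E8. Your line is XY and has no inactive X to lose. Undetectable XIST is the normal result for male cells at this stage.

1. Freeze a few vials of each clone now, in case a culture fails.
2. Keep edited clones and controls in the same medium, with matched feeding and passage numbers, so that culture history does not track with genotype.
3. Before differentiation, confirm the deletion, karyotype and pluripotency markers, and test for mycoplasma.
4. Differentiate the clones side by side in several independent runs, and compare the fractions of cells positive for SOX17 and FOXA2.

You do not need to add X inactivation imaging. Resetting erases most imprints in either sex, so use cells that were never reset for any follow-up that requires intact imprinting.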